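It is tempting to read several delayed cargoes as proof that starvation slows all protein export. But if each is freed from the same tether by biotin, sluggish release could delay them all. That explanation is unproven, yet extra tethered cargoes cannot exclude it. Measurements with a common step can share its error.

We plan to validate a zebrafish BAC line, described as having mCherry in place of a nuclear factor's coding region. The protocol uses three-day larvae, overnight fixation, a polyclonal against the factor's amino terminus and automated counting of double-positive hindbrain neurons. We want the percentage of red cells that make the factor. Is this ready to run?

Not quite, because both channels might depend on one molecule, much as those cargoes depend on one tether. Their agreement would then be automatic. An amino-terminal remnant fused to mCherry could attract the antibody, making misplaced red neurons look correct. Antibody binding to such a remnant does occur in a mouse GFP reporter. In your fish it is only a suspicion, which these steps should settle.

1. Compare carriers and noncarriers in single confocal planes. Cytoplasmic staining that follows mCherry is a warning.
2. Sequence and translate the genomic junction, comparing any retained residues with the immunogen.
3. Express any fusion in other cells and test the antibody on them.
4. If it binds, abandon direct overlap. Score an independent neuronal subtype marker against mCherry in carriers and against the factor in noncarriers of the same age.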